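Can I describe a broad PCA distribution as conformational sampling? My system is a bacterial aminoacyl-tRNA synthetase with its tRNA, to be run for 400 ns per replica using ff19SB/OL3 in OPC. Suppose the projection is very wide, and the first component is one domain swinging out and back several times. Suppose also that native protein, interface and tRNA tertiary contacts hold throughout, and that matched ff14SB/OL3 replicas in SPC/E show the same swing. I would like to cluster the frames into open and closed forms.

Yes, you can. A wide projection misleads when the width comes from structure being lost. That happens to some RNA-bound proteins in polarizable O3P water with ff19SB/OL3, where disorder starts in long loops and termini within hundreds of nanoseconds. OPC has a different weakness, disrupting some intricate RNA folds and the ribosomal L1 stalk interface in microsecond runs. The warning sign in either case is native contacts that repeatedly go and stay gone while the SPC/E reference keeps them.

What you describe already answers that concern. The domain comes back, all three kinds of contact survive to the end, and the same movement appears with ff14SB/OL3 in SPC/E. Nothing has unraveled, so the breadth reflects a hinge moving within an intact complex, and there is no reason to change water or discard frames.

Align on the stationary core, cluster into open and closed forms, and plot the hinge angle against time to show the return trips. Go ahead and report it as sampling of a hinge motion.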